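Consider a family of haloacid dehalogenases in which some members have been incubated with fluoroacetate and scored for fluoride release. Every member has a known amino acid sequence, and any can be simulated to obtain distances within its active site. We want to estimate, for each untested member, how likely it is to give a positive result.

Each assay outcome arises from an entire protein acting on its substrate. Write the outcome as y = f(a, r), where y is 1 for defluorination and 0 otherwise, a denotes the active-site residues, and r denotes the remainder, including the influential C-terminus.

A simulation reduces this protein to a pocket distance d. Thresholding d would work if its distribution differed clearly between outcomes, but the distributions overlap. Clades likewise contain both outcomes. Matching a alone ignores r. We should therefore estimate P(y = 1 | a, r) directly from assayed sequences.

To make positions comparable, build a structure-aware alignment with intact termini. Invariant columns cannot discriminate, so delete them. Set x(j, k) = 1 when column j holds residue k, and 0 otherwise. Since positions may interact, fit a 1,000-tree random forest, giving the score p = positive votes / 1,000.

Near-duplicates leak answers, so validate on withheld clusters against a nearest-homolog baseline. If performance holds, favor diverse candidates with p above about 0.8. That boundary rests on thin evidence, so assay some below it as well.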